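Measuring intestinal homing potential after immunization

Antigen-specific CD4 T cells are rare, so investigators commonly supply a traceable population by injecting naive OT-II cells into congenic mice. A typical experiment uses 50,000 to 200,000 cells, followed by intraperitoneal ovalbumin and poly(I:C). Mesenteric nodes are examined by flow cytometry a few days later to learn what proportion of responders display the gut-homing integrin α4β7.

Such transfers inflate the day 3 α4β7+ fraction, even though competition for priming predicts a reduction. The distortion vanishes by day 5 and does not detectably extend to CXCR5+ frequency or relative egress. To measure it, compare nodes from identically immunized recipients of 5,000, 50,000 and 200,000 cells on both days. Calculate high-dose minus low-dose percentages with confidence intervals, and select the smallest transfer giving adequate events. Larger transfers need a low-dose node control. This pattern is established for one receptor and regimen only, so titrate again whenever either changes.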